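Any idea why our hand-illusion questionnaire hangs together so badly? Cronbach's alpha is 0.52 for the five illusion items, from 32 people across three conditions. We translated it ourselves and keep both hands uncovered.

Most likely, your five items measure more than one thing. With both hands uncovered, someone can feel touch on the model without feeling that it is theirs, or feel that they have an extra hand without losing their own. Items borrowed from the classic hidden-hand illusion are especially awkward, because "the rubber hand was my hand" can imply replacement and conflict with "both hands were mine".

Translation is the next suspect. "It felt as if" easily becomes a statement of belief, and "the hand" is ambiguous when two are in view. Get an independent back-translation, then ask about five native speakers to experience the illusion and explain each item aloud. Label the hands explicitly in every question.

The calculation may also contribute. Compute alpha separately for each condition, rather than treating repeated ratings as independent people. In control conditions, nearly everyone may disagree with everything, and that restricted range can lower alpha without the questionnaire being faulty. Check reverse scoring and missing-value codes too, and make sure no control item slipped in. If your 32 people were split between conditions, those estimates will be very rough. Even with all 32, an alpha of 0.52 has a 95% interval of about 0.2 to 0.75.

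The quickest way to separate these is to inspect item histograms and a Spearman correlation matrix for the main illusion condition. Two clusters, such as touch and ownership, suggest separate subscales. One item unrelated to the rest suggests wording, while a consistently negative item suggests coding or a replacement item. Ratings piled at one end point to restricted range. Your sample is too small for a trustworthy factor analysis.

For these data, report the planned composite alongside item-level condition contrasts, marking any new subscales as exploratory. If one condition uses a wrong-sided model, test that contrast on ownership items alone, since touch on both hands may stay high and mask a drop in ownership. Avoid deleting items just to reach 0.7, since low alpha does not itself invalidate a condition effect. Next time, use about three piloted items each for touch, ownership and having an extra hand, and choose the primary subscale beforehand.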